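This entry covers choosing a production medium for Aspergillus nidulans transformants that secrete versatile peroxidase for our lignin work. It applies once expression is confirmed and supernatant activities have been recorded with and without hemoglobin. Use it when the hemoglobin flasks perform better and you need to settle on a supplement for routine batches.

Screen soy protein and skim milk before adopting any heme source. Both can replace hemoglobin for manganese peroxidase in A. niger, including protease-reduced ΔprtT strains, where hemin may be ineffective.

1. Autoclave 50 g/L soy and milk stocks for 15 minutes, but filter hemoglobin. Filtered soy and autoclaved hemoglobin tend to perform worse.
2. Test doses around 5 g/L soy and 7.5 g/L milk. Never substitute albumin alone, because its small effect can make a protein benefit look like heme limitation.
3. Include unsupplemented, protein-matched hemoglobin, fresh hemin, and hemin-plus-soy flasks to distinguish heme from protein.
4. Give every flask 5 g/L casamino acids to reduce nutritional differences.
5. Assay on four consecutive days, since unsupplemented activity can peak early.
6. Subtract blanks, then divide each supplement's increase over the unsupplemented control by hemoglobin's increase that day. If soy or milk scores about one or more, adopt it, provided your purification tolerates it.
7. Repeat before changing the standard recipe, retaining hemin if it helps. Outside evidence is mixed and may not transfer to this species.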